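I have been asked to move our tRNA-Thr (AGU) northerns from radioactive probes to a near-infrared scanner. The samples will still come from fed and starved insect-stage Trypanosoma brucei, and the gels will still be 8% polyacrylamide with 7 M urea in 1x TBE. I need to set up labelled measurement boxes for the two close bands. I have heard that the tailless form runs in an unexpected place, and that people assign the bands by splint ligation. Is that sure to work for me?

It is my best opening move, though I can't count on a clean answer. The scanner won't change migration, so tRNA-Thr without CCA will still run above intact tRNA-Thr despite being three nucleotides shorter. Labelling by length would swap my boxes.

I'll deacylate the RNA, run it with and without adapter ligation using a splint that requires complete CCA, and probe the body. The band that shifts has the tail. If that is unclear, I'll check ligation efficiency and sequence the excised bands. I'll pencil in the upper box as tailless and order the splint.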